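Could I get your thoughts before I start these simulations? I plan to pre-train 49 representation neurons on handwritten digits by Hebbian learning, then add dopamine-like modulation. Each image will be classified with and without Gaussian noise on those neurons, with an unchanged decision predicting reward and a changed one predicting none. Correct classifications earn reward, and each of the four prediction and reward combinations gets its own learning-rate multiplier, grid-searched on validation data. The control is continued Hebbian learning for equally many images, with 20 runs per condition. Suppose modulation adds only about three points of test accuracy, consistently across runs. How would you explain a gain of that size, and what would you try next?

Hebbian learning places your 49 neurons on common digit shapes, regardless of their labels. Reward can then move those prototypes away from confusions such as 4 versus 9. Your control accounts for the extra images, so the question is what limits that movement.

One candidate is the yes-or-no prediction, which treats a barely stable decision like a certain one. However, a borderline image flips more often under noise, so across presentations its average update already reflects confidence. The four tuned multipliers absorb more of the mismatch. For this simplification to cost several points, the remaining gradations would need to redirect learning substantially, whereas they should mostly smooth it. I doubt it is the main limit.

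The noise deserves more attention because it does several jobs. It sets the prediction, explores alternative answers and, if learning uses the noisy activities, chooses which neurons get updated. Too little leaves almost no surprising successes to learn from, while too much trains neurons on unrelated digits. Your multiplier search cannot fully repair either, so a badly scaled amplitude could plausibly cost points. Counting the four outcomes will show whether this is happening.

I would read a consistent three points as a real refinement of class boundaries in a small prototype network. For illustration, going from 85% to 88% removes a fifth of the errors, while going from 92% to 95% removes nearly two fifths. Updates mainly adjust neurons that already respond, so they tend to improve the existing arrangement locally. Next, tune the noise amplitude jointly with the multipliers, allowing negative values for errors and keeping the readout updated as prototypes move. Then train the same 49 neurons with direct supervision to measure the headroom. If that does little better, add neurons. If it does much better, work on exploration first and graded prediction afterwards.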